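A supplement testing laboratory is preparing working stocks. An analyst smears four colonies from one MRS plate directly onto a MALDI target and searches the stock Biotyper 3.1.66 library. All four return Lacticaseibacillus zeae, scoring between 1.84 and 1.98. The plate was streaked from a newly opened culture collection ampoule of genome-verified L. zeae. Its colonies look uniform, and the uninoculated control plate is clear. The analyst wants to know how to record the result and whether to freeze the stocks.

The interpretation follows from how a match is produced. A smear yields a spectrum of abundant cell proteins, and the software scores its peaks against stored references. Close relatives share many peaks, while smear quality affects which ones are detected. A modest score can therefore place a neighbor above the true species.

It follows that the probability of a species, given a call, is proportional to two things multiplied together: how likely that species was to be on the plate, and how readily it produces that call.

For unknown colonies from a probiotic product, both terms are substantial for L. rhamnosus. It is a common ingredient, and its direct smears can match L. zeae at 1.7–2.0 on this library despite its many reference spectra. Such colonies should go first to an L. rhamnosus PCR.

This plate, however, came from a fresh ampoule of genome-verified L. zeae. The first term overwhelmingly favors that species, and no product was plated that could supply L. rhamnosus. A modest score is unremarkable for a direct smear. The ordinary reading holds, and the routine receiving check can proceed.

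1. Match the ampoule's strain and lot numbers to its certificate, and record the uniform colonies and clear control plate.
2. Look through the ranked matches for anything unexpected. Related species lower in the list are normal.
3. Record the result as consistent with the certified L. zeae. Scores in this range conventionally support the genus, while the genome verification establishes the species.
4. If the local procedure requires a score of at least 2.0, respot with 70% formic acid or perform a full extraction.
5. Freeze the stocks as L. zeae, noting the passage number and keeping the spectra with the certificate.

Nothing in these results calls for renaming the culture or ordering an L. rhamnosus assay.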